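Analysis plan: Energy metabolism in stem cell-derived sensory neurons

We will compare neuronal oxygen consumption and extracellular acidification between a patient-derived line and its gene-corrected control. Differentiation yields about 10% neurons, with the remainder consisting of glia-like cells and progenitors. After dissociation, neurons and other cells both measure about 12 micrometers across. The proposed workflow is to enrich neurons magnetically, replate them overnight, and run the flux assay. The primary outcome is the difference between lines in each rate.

Enrichment will proceed as proposed. It can be unnecessary in overnight adult rat ganglion cultures, where a similar minority of neurons can dominate both rates, probably by being far larger than the surrounding cells. Our neurons are the same size as their neighbors, so the other 90% must be expected to contribute substantially.

We will confirm comparable purity by staining, subtract background, and normalize to nuclei in the measured area. Both lines will share each plate and be analyzed as pairs, with independent differentiations as replicates.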